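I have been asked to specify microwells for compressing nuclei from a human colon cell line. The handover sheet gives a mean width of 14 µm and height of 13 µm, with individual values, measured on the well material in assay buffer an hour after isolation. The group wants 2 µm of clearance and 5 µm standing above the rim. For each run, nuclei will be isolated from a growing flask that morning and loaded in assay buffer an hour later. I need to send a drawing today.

I should use the recorded dimensions directly and draw wells 16 µm wide and 8 µm deep. That is the 14 µm width plus clearance, and the 13 µm height minus the exposed portion.

I would hesitate if the runs drew on isolated nuclei kept at −80 °C in 70% glycerol. Those can stay substantially smaller after returning to their buffer, leaving wells based on fresh measurements too wide and deep. Ours go from a growing culture to the device in one morning. The sheet describes nuclei of the same age, in the same buffer and on the same surface, so there is no storage effect to correct. Scaling down would only make the wells too tight.

I will look through the individual widths and add a second well size if the spread requires it. During compression, we can record each nucleus's width and height for the contact fit and keep indentation and frequency consistent, as we normally would. The drawing can go out this afternoon.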